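Two equally dark patches on a yeast colony immunoblot are easily misread as equal expression. Yet Pichia secreting abundantly from a methanol-controlled promoter can stain fully even without inducer, probably because slight expression builds up until detection saturates. An all-or-none readout may fail to separate a little activity from a lot.

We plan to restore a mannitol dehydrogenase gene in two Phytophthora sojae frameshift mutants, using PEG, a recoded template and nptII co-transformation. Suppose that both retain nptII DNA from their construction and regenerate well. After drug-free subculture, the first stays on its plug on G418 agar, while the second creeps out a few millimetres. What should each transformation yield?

Colony formation is another all-or-none readout, and the second mutant's creeping growth reveals the equivalent of the uninduced promoter's output. Expect many colonies from it that owe their survival to the old marker. It may even seem the better recipient until genotyping. The first should give real transformants with negligible background, if its silence is complete. That fresh nptII works beside a silent copy is a particular fact about this organism, known from limited experience.

Recipients therefore qualify by losing transcript and resistance, whatever genomic PCR shows. Set the second aside. For the first, confirm no growth at 50 μg/ml G418, no nptII by RT-PCR, and no resistant colonies from viable protoplasts given no plasmid. Then select at the same dose and genotype, since only some transformants will carry the replacement.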